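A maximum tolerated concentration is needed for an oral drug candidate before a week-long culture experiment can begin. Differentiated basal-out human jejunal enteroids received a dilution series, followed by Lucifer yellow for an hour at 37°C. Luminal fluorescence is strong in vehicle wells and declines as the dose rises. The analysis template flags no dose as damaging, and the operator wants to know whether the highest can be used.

**Likely cause:** The template treats brightness as damage. These enteroids can concentrate Lucifer yellow behind healthy junctions, probably through apical BCRP. Dimming could mean that the drug opens junctions or inhibits transport, so the top dose has not been cleared.

**Remedy:** Measure how well preloaded lumens keep their dye.

1. Confirm polarity, and count thin-walled, stem-like spheres separately.
2. Load with 100 µM dye at 37°C until the signal plateaus, trying 30 minutes first.
3. Track about 40 enteroids per dose for 90 minutes with calcium present. Divide each lumen-to-bath ratio by its end-of-loading value.
4. Add EDTA beyond the divalent cation concentration, and confirm sharp dimming after 30 minutes.
5. Set a cutoff between untreated and EDTA controls. Accept only doses that preserve loading, retention and release.

**If doubt remains:** Lumens that never load are inconclusive. Load before dosing, wash out the bath dye, and follow background-subtracted signal. Use Ko143 in parallel to test BCRP dependence. Evidence for accumulation is slim and varies by laboratory, so verify it in your vehicle wells.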